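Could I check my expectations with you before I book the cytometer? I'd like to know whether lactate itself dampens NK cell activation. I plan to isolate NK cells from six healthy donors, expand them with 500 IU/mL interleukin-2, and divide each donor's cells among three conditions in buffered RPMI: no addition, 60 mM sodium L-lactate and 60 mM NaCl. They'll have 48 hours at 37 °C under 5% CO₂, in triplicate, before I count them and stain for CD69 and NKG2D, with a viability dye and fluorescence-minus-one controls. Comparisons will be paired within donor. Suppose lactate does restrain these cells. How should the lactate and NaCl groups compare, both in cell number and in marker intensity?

The first thing I'd consider is the salt load. Either addition contributes roughly 110 to 120 mOsm/kg, enough to slow proliferation and alter markers by itself. Your NaCl arm matches both sodium and nominal osmolality, so this would defeat the comparison only if both groups were nearly wiped out, which seems unlikely in IL-2-supported cells. Lactate enters cells, making NaCl perhaps the slightly harsher osmotic treatment, but that would tend to understate suppression.

Lactate also binds calcium weakly, and RPMI starts with only about 0.4 mM. I'd roughly estimate a loss of a third of the free calcium, which should leave enough for IL-2-driven growth. Acidification isn't a comparable worry, because you are adding the sodium salt to buffered medium.

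If lactate restrains these cells, expect fewer live cells and lower CD69 and NKG2D median intensities on live NK cells than in the same donor's NaCl wells, although the two markers needn't fall equally. NaCl may itself differ from no addition, especially by lowering cell number, so the lactate versus NaCl difference is your measure of the lactate effect at this dose. Keep IL-2 equal throughout the 48 hours, and go ahead and book.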